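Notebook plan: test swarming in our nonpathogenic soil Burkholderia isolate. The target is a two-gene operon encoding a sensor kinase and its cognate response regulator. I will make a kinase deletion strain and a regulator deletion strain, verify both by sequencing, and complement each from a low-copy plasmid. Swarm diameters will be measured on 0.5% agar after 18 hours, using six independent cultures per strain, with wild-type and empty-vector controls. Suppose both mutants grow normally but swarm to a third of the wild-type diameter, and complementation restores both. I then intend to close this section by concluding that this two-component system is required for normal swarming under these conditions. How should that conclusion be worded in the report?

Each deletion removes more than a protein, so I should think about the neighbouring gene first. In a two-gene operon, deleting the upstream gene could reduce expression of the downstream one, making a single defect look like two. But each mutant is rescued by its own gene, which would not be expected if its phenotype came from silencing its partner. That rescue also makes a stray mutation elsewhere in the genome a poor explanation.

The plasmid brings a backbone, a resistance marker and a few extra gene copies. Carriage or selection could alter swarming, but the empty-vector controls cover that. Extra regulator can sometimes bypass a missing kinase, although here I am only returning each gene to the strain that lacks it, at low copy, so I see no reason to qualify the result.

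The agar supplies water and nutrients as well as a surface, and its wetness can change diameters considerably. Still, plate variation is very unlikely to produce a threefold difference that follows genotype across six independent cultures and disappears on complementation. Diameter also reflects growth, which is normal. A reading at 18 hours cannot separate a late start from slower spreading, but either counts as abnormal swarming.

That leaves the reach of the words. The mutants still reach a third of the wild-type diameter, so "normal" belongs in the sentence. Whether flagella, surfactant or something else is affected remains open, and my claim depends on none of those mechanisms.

All along I have assumed that removing either protein simply switches the system off. Yet each mutant keeps the other protein, which need not be idle. An unpartnered kinase could pass phosphate to another regulator, and an unpartnered regulator could be activated by another donor with nothing to reset it. Both strains might then swarm badly because of what remains in them.

Would my controls notice? Rescue restores the partnership along with the gene, so I would see it either way. Matching defects are suggestive, but swarming can be disrupted by many routes. The explanations part only when both genes are gone: a needed system predicts poor swarming, whereas harmful leftover partners predict recovery. I have no way to tell which without making that strain.

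I will write: "Loss of either gene alone reduced swarm diameter to approximately one-third of wild type under these conditions, without impairing growth, and each defect was complemented." Since the pair could still be dispensable, I will compare a double deletion with the wild type and both singles before calling the system required.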